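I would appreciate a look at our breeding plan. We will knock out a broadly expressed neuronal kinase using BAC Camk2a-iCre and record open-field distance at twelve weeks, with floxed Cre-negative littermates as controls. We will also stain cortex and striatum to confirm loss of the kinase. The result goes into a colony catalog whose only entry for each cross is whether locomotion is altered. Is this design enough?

Yes, it is. The difficulty with this driver arises when someone attributes a phenotype to a particular cell type. It recombines in some 80% of striatal cholinergic interneurons along with projection neurons, so a gene expressed in both is lost from both. Such an attribution calls for co-staining with choline acetyltransferase and, if the interneurons lose the protein, a more selective manipulation.

Your catalog asks only whether these mice move differently. Any deletion in interneurons is simply part of the knockout being described, and the littermate comparison answers that question whichever cells are responsible. You need no extra marker or second driver.

Set your group sizes beforehand, draw both genotypes from several litters, and balance the sexes. Test the animals in the same arenas at the same time of day, with the handler unaware of genotype. Confirm kinase loss with the stain you have planned. Then compare distance traveled, accounting for sex and litter, and enter the result under the full genotype of the cross.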